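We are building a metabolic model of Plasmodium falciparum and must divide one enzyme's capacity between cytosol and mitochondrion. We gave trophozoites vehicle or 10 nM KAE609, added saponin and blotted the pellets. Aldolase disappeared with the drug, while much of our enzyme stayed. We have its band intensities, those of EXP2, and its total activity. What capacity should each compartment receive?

Start from what a pellet contains. Let f be the enzyme's organellar fraction and u the share of its cytosolic pool that fails to escape. With intact organelles, retention is

R = (enzyme/EXP2 in treated pellet) ÷ (enzyme/EXP2 in vehicle pellet) = f + u(1 − f).

Thus R equals f only when u is zero. KAE609 causes cholesterol to accumulate in the parasite plasma membrane, letting saponin open it, but proteins escape unequally. Aldolase therefore cannot supply your enzyme's u, and your present blot could exaggerate mitochondrial capacity.

To drive u toward zero, treat synchronized 30–34 h trophozoites in normal-sodium medium with 1 µM for 2 h, alongside vehicle and 100 nM. Add saponin directly to 0.05%, using a lot validated for drug-dependent aldolase release. Wash twice in PBS and blot equal parasite equivalents.

This dose rests on one enzyme's isoforms, so add doses if R is still falling. Once R plateaus, luminal markers remain and imaging confirms the mitochondrion, assign it R times total activity and give the cytosol the remainder, assuming equal specific activities.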